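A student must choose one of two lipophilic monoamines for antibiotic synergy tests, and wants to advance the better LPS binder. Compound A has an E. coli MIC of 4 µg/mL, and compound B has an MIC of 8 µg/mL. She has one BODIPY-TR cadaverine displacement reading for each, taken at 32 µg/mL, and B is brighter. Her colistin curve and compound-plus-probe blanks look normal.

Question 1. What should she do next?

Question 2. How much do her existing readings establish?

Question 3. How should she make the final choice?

Answer 1. She should measure again at lower doses, using 0.5, 1, 2 and 4 µg/mL for A and 1, 2, 4 and 8 µg/mL for B. Stopping at the MIC is only a lightly supported starting rule, so she should also locate any peak by titrating to four times the MIC in the same LPS mixture.

Answer 2. They cannot establish which binds better. Such compounds can lose signal from about double their MIC, probably because displaced probe quenches itself inside micelles made of compound and LPS. A was read at eight times its MIC and may simply be more quenched. Her blanks contain no LPS, and colistin shows no such decline, so neither excludes this.

Answer 3. She should compute 100 × (F − F0)/(Fref − F0) from the sample signal F, the LPS-plus-probe signal F0 and the excess-colistin signal Fref. Using replicates, she should flag real declines and keep them out of fits, without mistaking a peak for saturation. She should advance whichever compound responds more at the same molarity while both curves still rise.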